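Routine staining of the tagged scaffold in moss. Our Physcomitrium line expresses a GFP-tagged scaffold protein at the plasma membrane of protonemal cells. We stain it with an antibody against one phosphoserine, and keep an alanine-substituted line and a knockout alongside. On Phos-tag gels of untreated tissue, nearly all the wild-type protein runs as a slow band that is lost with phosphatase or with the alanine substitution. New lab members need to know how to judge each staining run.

Use untreated wild type as the positive control. That choice misleads when the phosphorylated form is a small, short-lived pool located away from most of the protein. Here the gels show that nearly all the scaffold carries the phosphate, so antibody staining should follow GFP, and no trapping treatment or mimic line is needed.

1. Fix wild-type, alanine and knockout tissue together, with phosphatase inhibitors present, so that handling is equal and the phosphate is preserved.
2. Include a sample without primary antibody, because chloroplasts, walls and the secondary antibody can all contribute background.
3. Image everything with identical settings, so that intensities can be compared.
4. Measure membrane signal and its overlap with GFP, since that is where the phosphorylated protein resides.
5. Accept the run when wild-type membranes stain clearly above both negatives, using cutoffs from independent runs to allow for normal variation.
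6. Repeat the run if wild type is blank or the negatives show the same pattern. With so much epitope present, a blank points to fixation, access or reagents.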